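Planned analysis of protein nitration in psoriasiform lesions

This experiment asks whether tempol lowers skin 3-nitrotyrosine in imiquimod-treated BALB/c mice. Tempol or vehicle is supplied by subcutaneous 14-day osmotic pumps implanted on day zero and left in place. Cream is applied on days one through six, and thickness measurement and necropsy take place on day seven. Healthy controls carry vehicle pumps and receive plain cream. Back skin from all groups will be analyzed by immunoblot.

Skin will be collected at the scheduled necropsy. Collection needs special timing when tempol is given as a daily injection, because nitration falls within about 30 minutes and regains diseased levels by the following day. Here the pumps are still delivering on day seven, so there is no drug-free gap before sampling. No final injection or extra cohort is needed.

We will match time since the last cream application across groups and freeze the tissue immediately after excision. Samples will be homogenized in 2% SDS buffer containing protease inhibitors, and about 50 µg of protein will be loaded per lane. Each mouse will contribute one value, its whole-lane signal divided by GAPDH.

We will first confirm that imiquimod raises this value in mice with vehicle pumps. We will then estimate the difference between the diseased tempol and vehicle groups, with a confidence interval. A decrease will be reported as reduced nitration during infusion. If there is none, we will report no detectable effect at this infusion rate.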